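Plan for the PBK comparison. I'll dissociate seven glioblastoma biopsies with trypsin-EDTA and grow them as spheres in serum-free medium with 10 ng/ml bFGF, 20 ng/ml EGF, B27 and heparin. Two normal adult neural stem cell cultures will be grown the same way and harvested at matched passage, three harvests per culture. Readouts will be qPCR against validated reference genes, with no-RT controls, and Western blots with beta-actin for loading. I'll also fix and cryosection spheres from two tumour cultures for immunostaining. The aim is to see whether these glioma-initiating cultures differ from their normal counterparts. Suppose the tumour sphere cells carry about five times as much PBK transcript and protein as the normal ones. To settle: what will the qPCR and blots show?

Serum-free sphere culture with EGF and bFGF favours stem and progenitor cells and keeps them dividing. PBK is a mitotic kinase whose expression tends to follow proliferation, so it is reasonable to wonder whether the medium itself could produce a high level. However, the normal neural stem cells receive the same growth factors at the same concentrations, are also grown as spheres, and are harvested at matched passage. Both groups therefore share the stimulus. If the tumour cells respond more strongly, that is itself a difference between the cultures, which is what I am asking about. The medium would matter for a claim about PBK levels in the patients' tumours, but this comparison does not depend on that.

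In qPCR, each cycle roughly doubles the product, so five times as much starting transcript brings the threshold forward by log2(5), or about 2.3 cycles. The validated reference genes correct for RNA input, and the no-RT controls should be blank or amplify much later. On a blot, band intensity follows protein amount as long as both PBK and beta-actin are within the linear range of detection.

The qPCR should therefore give a ΔΔCt of about −2.3 for tumour relative to normal cultures, corresponding to roughly fivefold more PBK mRNA. The blots should show a clearly stronger PBK band, at around 36 to 40 kDa, in the tumour lanes, with similar actin bands throughout. Normalised densitometry should also come out near fivefold, though less precisely than the qPCR.

I'll average the repeat harvests within each culture and plot the seven tumour and two normal cultures individually. The sphere sections will show how PBK is distributed among the cells. The expected finding is that these glioma-initiating cultures express about five times as much PBK transcript and protein as normal neural stem cells grown the same way.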